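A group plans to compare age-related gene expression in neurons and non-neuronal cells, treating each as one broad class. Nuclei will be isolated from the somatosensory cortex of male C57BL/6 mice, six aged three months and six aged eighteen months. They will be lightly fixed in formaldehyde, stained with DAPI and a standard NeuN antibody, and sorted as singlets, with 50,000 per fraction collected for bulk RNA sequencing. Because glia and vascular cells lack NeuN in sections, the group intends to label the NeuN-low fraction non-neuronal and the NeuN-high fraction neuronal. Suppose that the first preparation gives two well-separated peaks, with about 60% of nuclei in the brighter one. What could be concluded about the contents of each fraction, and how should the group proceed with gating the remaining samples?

Two well-separated peaks with about 60% in the brighter one is what we would expect from mouse cortex. Still, glia lacking NeuN doesn't mean that everything lacking NeuN is glial, so we should ask how neurons or their RNA could reach the low tube.

Some neurons are naturally NeuN-negative, but Purkinje and mitral cells aren't in our dissection, and Cajal-Retzius cells are scarce in adult cortex. Fixation could mask the epitope, or the protein could leak out during isolation, but widespread loss should give us a smear or a depleted bright peak, and we see neither.

Age is harder to dismiss, because one preparation represents only one age. If some old neurons stain weakly, they could cross the gate and make neuronal genes appear to rise with age in non-neuronal cells. That is a possibility, and nothing so far shows it happening.

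Could glia travel the other way? A glial nucleus stuck to a neuronal one would be bright, but DAPI singlet gating removes most such pairs. Lipofuscin adds fluorescence in old tissue, but it is cytoplasmic and largely separates from clean nuclei.

Finally, even a correctly sorted nucleus brings some surrounding fluid and adherent RNA from the homogenate. Abundant neuronal messages in the low tube therefore wouldn't prove missorting. Unspliced or nuclear-retained neuronal transcripts would be much better evidence.

We can conclude that the bright fraction is overwhelmingly neuronal and the low fraction predominantly glial and vascular, which is enough for two broad classes. Let's keep the labels and gate the remaining samples by one rule, taking DAPI singlets and collecting each peak while leaving out the valley. We can be confident of this for the first preparation, and fairly confident that both ages will behave alike.

As precautions, we should process young and old mice side by side, comparing peak positions and proportions, and check the low fractions' sequencing data for an age-related rise in nuclear neuronal RNA, such as Meg3 or intronic Snap25 reads, before attributing changes to non-neuronal cells.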